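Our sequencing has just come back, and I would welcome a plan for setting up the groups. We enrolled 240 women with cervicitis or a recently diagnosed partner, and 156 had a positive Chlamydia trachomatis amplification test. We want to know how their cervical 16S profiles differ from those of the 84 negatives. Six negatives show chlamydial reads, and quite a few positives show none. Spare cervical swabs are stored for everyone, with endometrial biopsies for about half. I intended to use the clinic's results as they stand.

Resolve those six women first, because they are probably infections that the clinic missed. Its test has the better detection limit, but that describes only material reaching the tube. A different swab, a different site or a low burden could each produce a miss and leave an infected woman among your controls.

1. Calculate the infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. With your 65% prevalence and specificity near one, sensitivities of 98%, 95% and 90% give about 4%, 8% and 16%. Missed infection is enough to explain your 7%.

2. Verify that your database assigns all the chlamydial variants, as vagina-specific references may not. Search every library before fixing the groups. Inspect blanks and plate maps too, since comparable reads in blanks or clustering beside high-burden samples would favor contamination.

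3. Separately extract the spare swabs and available biopsies from the discordant women, and run replicate C. trachomatis qPCR. This is the decisive step, and reusing the sequencing extract could simply reproduce a contaminant. Include blanks and women negative by both methods.

4. Reclassify confirmed women as infected, preserving the clinic's labels for a sensitivity analysis. Record endometrial status separately. Women whose endometrial status is unresolved stay in your main comparison but leave any analysis of upper-tract spread.

5. Keep the positives without reads in the infected group. Sequencing can easily miss a third or more of chlamydial infections.

6. Plot read abundance against qPCR burden among infected women, and look for a moderate positive rank correlation.

I expect most of the six to confirm, though that expectation rests on little evidence. Your double-negative women provide the check, because similar qPCR positivity among them would undermine the confirmation. Finding DNA will not prove that the organisms were alive or explain why the clinic missed them.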